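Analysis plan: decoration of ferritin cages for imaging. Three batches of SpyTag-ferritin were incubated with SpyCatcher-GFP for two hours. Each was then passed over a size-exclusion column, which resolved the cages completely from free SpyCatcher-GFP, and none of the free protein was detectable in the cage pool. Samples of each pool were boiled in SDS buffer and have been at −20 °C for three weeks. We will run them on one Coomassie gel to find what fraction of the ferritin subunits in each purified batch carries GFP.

The stored samples will be analysed together by ordinary densitometry.

Storage deserves a thought in this assay because SpyCatcher and SpyTag can apparently go on coupling after boiling in SDS, possibly because some SpyCatcher refolds. The evidence is limited, but the result would be an overestimate. However, it requires both unreacted partners in the tube. These cages may still have unused tags, but the column removed the free SpyCatcher-GFP before denaturation, and SpyCatcher that has already formed its bond cannot react again. There is therefore no reason to repeat the reactions or add a storage test.

1. Thaw the samples, warm them until any precipitated SDS dissolves, and mix well.
2. Load all three batches on one gel, with a ladder and separate lanes of SpyTag-ferritin and SpyCatcher-GFP to identify the bands. Include two dilutions of each batch.
3. Run the gel, stain with Coomassie, destain evenly, and image without saturating any band.
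4. Subtract the local background and integrate the conjugate band, C, and the unshifted ferritin band, U. Use loadings at which intensity scales with dilution.
5. Calculate the decorated fraction as (C/Mc)/(C/Mc + U/Mu), where Mc is the molecular mass of the conjugate and Mu is that of the tagged subunit. Dividing by mass matters most here, since the heavier conjugate binds more dye per molecule and raw intensities would overstate decoration.
6. Multiply the fraction by 24, the number of subunits in a ferritin cage, to obtain the mean number of GFP molecules per cage.
7. Report each batch, followed by the mean and standard deviation of the three. Note that dye binding is only approximately proportional to mass.

The values will be reported as estimates of decoration in the purified batches, with no adjustment for their three weeks in the freezer.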